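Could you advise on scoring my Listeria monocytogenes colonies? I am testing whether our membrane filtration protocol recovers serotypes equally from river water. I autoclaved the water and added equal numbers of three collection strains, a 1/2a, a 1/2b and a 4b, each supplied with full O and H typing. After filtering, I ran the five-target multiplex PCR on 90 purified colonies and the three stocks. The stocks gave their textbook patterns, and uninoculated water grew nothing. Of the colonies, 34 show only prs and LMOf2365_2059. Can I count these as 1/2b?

Yes, you can count them as 1/2b.

That pattern needs confirmation when an isolate's identity is unknown, particularly if it comes from water or wildlife. A 4b clone lacking LMOf2365_1900 can produce it, as can 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Your water, however, was autoclaved before you added three strains of established serotype. Each gives its own expected pattern, and your blank was clean. The only organism in the experiment that produces those two bands is your 1/2b strain, so the ordinary key applies and there is no reason to pay for sequencing or more serology.

I would finish the work like this.

1. Check that the no-template lane is empty on each gel and that every colony you score has the prs band. Repeat any failed or faint reactions.
2. Score prs with lmo0737 as your 1/2a strain, prs with LMOf2365_2059 as your 1/2b strain, and prs with both LMOf2365_2059 and LMOf2365_1900 as your 4b strain.
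3. If a lane matches none of the stocks, restreak that colony and test it again, since two strains may have been picked together.
4. Record the bands and the assigned strain for each colony, citing the supplier's serology as the basis of the serotype.
5. Divide each strain's count by the total scored. For the 1/2b strain, 34 out of 90 is about 38%.
6. Compare those shares with the inoculum, using plate counts of the starting suspensions if you have them. With equal inputs you would expect 30 colonies of each, and a chi-squared goodness-of-fit test is suitable. A count of 34 is well within ordinary sampling variation.
7. Repeat with independently prepared bottles before drawing a conclusion about recovery.

When you write it up, say that the result applies to these three strains, since one strain cannot represent a whole serotype.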